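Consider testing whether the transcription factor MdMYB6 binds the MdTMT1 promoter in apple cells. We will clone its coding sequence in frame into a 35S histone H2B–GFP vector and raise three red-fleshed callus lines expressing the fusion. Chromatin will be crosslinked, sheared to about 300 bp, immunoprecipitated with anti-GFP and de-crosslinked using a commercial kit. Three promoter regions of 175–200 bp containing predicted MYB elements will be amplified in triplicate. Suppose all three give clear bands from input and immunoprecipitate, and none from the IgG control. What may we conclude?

We may conclude that the fusion protein associates with chromatin at these regions, but not that MdMYB6 binds the promoter.

GFP alone or its antibody might bring down a little background DNA, but the larger problem is that this vector also attaches histone H2B. H2B is incorporated into nucleosomes throughout the genome, so anti-GFP should recover almost any nucleosomal region, whether or not MdMYB6 recognises it. All three bands are therefore expected even without specific binding. The blank IgG control shows only that recovery depends on the antibody, and three lines with triplicate PCRs would simply reproduce the same effect.

We should reclone MdMYB6 as a GFP fusion without H2B and use callus expressing GFP alone as the control. We should then measure recovery as a percentage of input by qPCR, including distant regions that lack MYB elements. Enrichment of the promoter over both controls would support occupancy in apple cells, and a gel shift with intact and mutated MYB elements would test whether binding is direct.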